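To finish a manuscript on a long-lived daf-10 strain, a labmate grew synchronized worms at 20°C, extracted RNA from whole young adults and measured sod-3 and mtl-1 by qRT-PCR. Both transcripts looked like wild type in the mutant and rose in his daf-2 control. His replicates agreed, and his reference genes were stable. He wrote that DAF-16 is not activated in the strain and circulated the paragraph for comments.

The measurements look sound, but the conclusion does not follow. Flat sod-3 and mtl-1 are expected in daf-10 animals of this age, even though their long life largely requires daf-16. For unknown reasons, they show only a small part of the daf-2 signature, and most of that part is reduced expression of repressed targets. He has not yet measured that direction, and should do the following.

1. He should assay dod-24, dod-17 and C32H11.4, expecting about a quarter of wild type, and ZK6.11, T19D12.4 and T24B8.5, expecting a third to a half. He can add sodh-1 as a less firmly established induced gene and retain his original pair.

2. With several references and at least three biological replicates, he should take −ΔΔCt as log2 fold change and average each class separately. A consistent decline in the repressed class is compatible with activation by itself.

3. He should resolve specificity genetically, keeping genes that have other regulators. On identical bacteria, he should measure the daf-10 effect in wild-type, daf-16 null and daf-12 null backgrounds, comparing each double with its own single null. A change is DAF-16-dependent only if it diminishes without daf-16 and a two-way ANOVA on ΔCt shows a significant interaction. This step is essential because the markers' link to DAF-16 in this mutant is indirect.

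4. If the panel is flat, he should profile genome-wide. Raised and lowered genes need separate hypergeometric tests against several DAF-16 lists, plus DAF-12 and pathogen-response lists. Chance overlap is nK/N for n changed genes, K targets and N measured genes. New markers need qRT-PCR confirmation.

5. He should test lifespan without each factor, since expression does not prove function. DAF-12, for example, is needed for some of this repression but not for the longevity.

These expectations derive mainly from one allele at one age, and whole-worm RNA can hide induction in a single tissue. For now, he can write only that he detected no induction of sod-3 or mtl-1.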